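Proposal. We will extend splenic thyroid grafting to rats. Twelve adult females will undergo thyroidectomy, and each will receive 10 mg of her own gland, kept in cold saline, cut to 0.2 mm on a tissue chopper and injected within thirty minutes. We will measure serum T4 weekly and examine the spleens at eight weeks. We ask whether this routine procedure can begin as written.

Review. Rejection would be the first concern for many readers, but each rat receives her own tissue.

My reservation is that the pieces will be only a few times wider than the structures that must work inside them. A blade damages material to some depth regardless of the size of the piece, so very small pieces have little sound interior. Where a new blood supply arrives promptly, that loss may outweigh better diffusion.

In the mouse spleen, which perfuses grafts in about two days, 0.2 mm thyroid pieces can vanish while 0.5–0.7 mm pieces survive, probably for this reason. Findings vary between labs, and for rats this is only a suspicion. If it holds, persistently low T4 would wrongly discredit the site.

Please run a size pilot first. In mice, the advice is to use the largest safely injectable pieces, about 0.7 mm through a 20G needle, as soft tissue yields to the slightly smaller bore. In rats, compare 0.2, 0.5 and 0.7 mm at equal mass, adding a larger size if the spleen safely accepts it. Record bleeding, and choose by follicle counts and necrosis at four weeks.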